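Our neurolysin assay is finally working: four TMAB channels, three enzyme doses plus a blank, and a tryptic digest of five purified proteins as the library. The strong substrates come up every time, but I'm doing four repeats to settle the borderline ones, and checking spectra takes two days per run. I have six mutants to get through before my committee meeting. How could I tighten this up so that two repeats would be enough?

Make your two repeats independent incubations with the tag order reversed, and validate the tags first. Repeating with the same assignments averages noise but preserves any label bias.

- Label four identical aliquots of digest without enzyme and pool them. This gives you each peptide's scatter.
- Exclude peptides containing tyrosine, histidine or cysteine, even their unmodified forms. TMAB impurities can iodinate the first two (+125.90 or +251.79 Da) and cyanylate cysteine (+25.00 Da), mimicking weak cleavage. This may cost half the library, so keep them if that test shows equal channels and negligible side products. Otherwise, report them as untested.
- Make one large digest and freeze single-use aliquots for all six mutants and wild type.
- Space doses about tenfold apart, with the top dose consuming at least half of each borderline substrate. A 60% loss is much easier to call than a 20% loss.
- Stop all reactions identically, and normalize each channel to retained peptides that are never cleaved.
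- Fix your rule beforehand, such as a dose-dependent loss exceeding three standard deviations of the no-enzyme ratios in both runs. A matching product strengthens the call, and disagreements stay unresolved.

The biggest time saving is to stop identifying the same library every run. Put your verified peptides, charge states and retention times into Skyline, extract all four channels, and inspect only overlaps and disagreements.

Try the rule on pairs of your existing four repeats. If two reproduce your final calls, go ahead, reserving a third run for peptides that would change your conclusion about a mutant.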